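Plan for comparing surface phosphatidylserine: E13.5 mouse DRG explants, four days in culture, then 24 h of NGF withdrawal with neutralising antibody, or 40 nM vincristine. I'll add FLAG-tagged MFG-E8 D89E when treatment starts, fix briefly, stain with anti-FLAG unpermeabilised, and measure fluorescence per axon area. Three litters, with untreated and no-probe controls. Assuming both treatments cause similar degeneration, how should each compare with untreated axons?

An untreated axon spends the final day supplied with NGF and ATP, continually flipping phosphatidylserine back to its inner leaflet. The surrounding probe therefore finds little to bind. An axon deprived of NGF loses survival signalling, activates caspases over the following hours, and begins scrambling its lipids as it beads and fragments. A vincristine-treated axon loses microtubule function and transport, then suffers declining NAD and ATP, so it too loses lipid asymmetry. In both cases, the probe is already present to bind as exposure occurs, and the D89E mutation hinders integrin-mediated engulfment of the labelled material.

The main concern is that a dying axon might become leaky and admit probe to its inner leaflet. Some late fragments probably will. To account for the whole increase, however, membranes would have to remain asymmetric until they developed holes large enough for a protein of roughly 50 kDa, with the 150 kDa antibody also gaining access afterwards. Scrambling generally precedes such rupture, and axonal fragments often remain sealed for some time. Leakage could therefore inflate the late signal, but is unlikely to create it. Brief fixation may open membranes slightly, but washing away free probe first limits new internal binding, and untreated axons undergo the same handling.

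A second concern is that the most damaged fragments may detach during washes, removing some of the brightest material. Normalising to remaining axon area partly compensates, and nearly all affected material would have to disappear to erase the difference. Gentle handling should be sufficient.

Both NGF withdrawal and vincristine should therefore give clearly higher anti-FLAG fluorescence per axon area than untreated axons, which should remain near the no-probe background. Labelling should be strongest on beaded and fragmenting stretches. The signal reflects binding accumulated over 24 hours, so the two increases need not be identical even when final degeneration is similar.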